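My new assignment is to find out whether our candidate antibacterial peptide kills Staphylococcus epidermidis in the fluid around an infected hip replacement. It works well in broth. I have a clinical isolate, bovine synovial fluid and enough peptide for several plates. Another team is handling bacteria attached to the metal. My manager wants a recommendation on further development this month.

Ordinarily I would add cells and peptide together, but that models prevention. In an established infection, the peptide could face microscopic aggregates or visible clumps, and it might work on only one. I need to let the intended size develop before dosing.

My starting guide is S. aureus, which takes about 6 hours to make 5–30 µm aggregates and about 9 to make visible clumps. Even those timings vary by lab, so I cannot assume they fit S. epidermidis. I will seed our fluid at 10^5 CFU/ml, shake the assay plates at 200 rpm and 37°C, and follow size hourly by eye and by confocal imaging with SYTO 9.

That pilot gives me a treatment time for each size the isolate forms. At each, I will add one volume of double-strength peptide in synovial fluid. Counts at dosing and 24 hours later, both after sonication and proteinase K, will show what kills 99.9%. If I can test only one size, my recommendation will cover only that size.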